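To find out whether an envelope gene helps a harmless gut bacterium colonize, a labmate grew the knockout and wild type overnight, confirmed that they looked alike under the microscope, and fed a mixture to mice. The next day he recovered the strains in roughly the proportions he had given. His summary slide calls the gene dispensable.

Recovery from the gut can depend on the state in which cells were swallowed. Some envelope mutants look healthy after overnight growth but are misshapen while dividing, and growth inside the host may never expose their weakness. How often this happens is unknown, so he should check. He should compete exponential-phase and stationary-phase pairs side by side at matched viable doses, divide each recovered knockout-to-wild-type ratio by its plated input ratio, and compare the logs between groups. The gene can be said to matter little here only if both indices are near one.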